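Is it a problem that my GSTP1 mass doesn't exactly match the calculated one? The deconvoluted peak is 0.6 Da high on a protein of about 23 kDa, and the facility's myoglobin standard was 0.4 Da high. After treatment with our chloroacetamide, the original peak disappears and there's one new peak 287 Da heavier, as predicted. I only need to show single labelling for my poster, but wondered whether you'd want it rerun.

No, I wouldn't rerun it. An error of 0.6 Da on 23 kDa is about 26 ppm, which is normal for a deconvoluted intact protein mass. Your myoglobin standard is high by almost the same proportion, about 24 ppm, so this looks like a small calibration offset. It essentially cancels when you subtract the untreated mass from the treated one.

Loss of the original peak and a single new peak at the predicted extra 287 Da are just what you need to show single labelling. For the poster:

1. Stack the untreated and treated spectra on the same mass axis, and mark the observed masses and the shift.
2. Extend the axis past where a double adduct would appear, 574 Da above the unmodified protein, so people can see it's absent.
3. Give the calculated mass, protein and compound concentrations, incubation time and temperature in the legend.

Your caption could read, "Intact protein MS shows complete conversion of GSTP1 to a single adduct (+287 Da), with no detectable double labelling." Intact mass doesn't identify the modified residue, so describe any particular cysteine as the proposed site unless you have mapping or mutant data.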